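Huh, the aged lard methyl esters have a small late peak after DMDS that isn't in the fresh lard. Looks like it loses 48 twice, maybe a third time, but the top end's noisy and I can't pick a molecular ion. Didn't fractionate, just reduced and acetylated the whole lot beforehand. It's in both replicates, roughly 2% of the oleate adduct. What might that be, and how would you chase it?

My best bet is a tris(methylthio) product of oxidized oleate, whose hydroperoxides would become allylic acetates in your preparation. With DMDS and iodine at room temperature, these exchange acetate for methylthio over days, giving mainly isomeric allylic thioethers and a smaller amount of tris product. Three losses of 48 (methanethiol) would fit, though the third is tentative with a noisy spectrum.

Oxidized linoleate is the next candidate, since its conjugated dienes react messily. Ordinary linoleate also gives late, sulfur-rich products, but those should appear in identically treated fresh lard.

I'd chase it in this order:

1. Extract ion traces from your existing runs. Look for the thioethers as larger, earlier, overlapping peaks of mass 342, with fragments at 185, 199, 229 and 243. The tris product would weigh 436 (giving 388, 340 and 292), and the cyclic linoleate adduct 420. Tris fragments at 173 and 203 indicate carbons 8 to 10, while 159 and 217 indicate 9 to 11. Sulfur enters at either end, so these locate only the three-carbon allylic unit.

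2. Fractionate 10 to 20 mg of reduced esters on silica, eluting ordinary esters with hexane and ether at 95:5, then hydroxy esters at about 70:30. Check by TLC, then acetylate and treat each with DMDS, allowing four days at room temperature. Finding the peak in the polar fraction supports an oxygenated precursor and gives you a much stronger spectrum.

3. Acetylate a portion with deuterated acetic anhydride. Ions retaining one acetate move up by 3, and acetyl at 43 moves to 46. The tris product won't shift, whereas the less likely simple acetoxy adduct (448) would.

4. Get the molecular mass by ammonia chemical ionization or electrospray with sodium. Accurate mass would also settle the sulfur count.

If it stays ambiguous, hydrogenate some hydroxy fraction that has never seen DMDS, since sulfur poisons the catalyst, and run the TMS ethers. Hydroxyls at positions 8 through 11 point to oleate, while mainly 9 and 13 point to linoleate. Autoxidized pure methyl oleate taken through your procedure would then show whether it produces the same peak.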